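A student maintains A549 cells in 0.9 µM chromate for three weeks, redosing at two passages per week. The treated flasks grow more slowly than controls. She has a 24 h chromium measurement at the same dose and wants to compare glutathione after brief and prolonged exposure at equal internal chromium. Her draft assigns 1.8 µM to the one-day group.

**What would her draft get wrong?** It could overload the one-day group about sixfold. Chromium in passaged A549 cells can settle near a third of the 24 h value, whereas her dose assumes it doubles.

**Don't redosing and slow growth guarantee accumulation?** No, the lower level can occur despite both, for reasons still unresolved.

**How should she choose the dose?** She should measure the chronic burden, subtract background from both burdens, and calculate 0.9 µM × chronic/acute, expecting roughly 0.3 µM. Because evidence is limited, she should test surrounding doses at matched density and interpolate.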